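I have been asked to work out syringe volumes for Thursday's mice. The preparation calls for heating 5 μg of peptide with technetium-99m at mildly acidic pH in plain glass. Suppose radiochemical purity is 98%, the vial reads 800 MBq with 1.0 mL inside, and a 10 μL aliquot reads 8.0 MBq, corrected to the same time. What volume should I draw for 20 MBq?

Dividing vial activity by volume is the usual approach, and it fails when much of the tracer sits on the wall. With a few micrograms of peptide heated in plain glass, that share can exceed four fifths.

Here, though, my aliquot gives 800 MBq/mL, which over 1.0 mL accounts for the entire vial reading. The tracer is in the liquid, and I have no reason to change the glass or add peptide. I will draw 25 μL per 20 MBq at the reference time, increasing the volume for decay.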